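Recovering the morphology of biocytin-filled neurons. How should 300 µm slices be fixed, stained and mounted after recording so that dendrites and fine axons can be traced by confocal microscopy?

Fix overnight in 4% paraformaldehyde, stain free-floating with fluorescent streptavidin, and mount the whole slice with a spacer. Resectioning is usually unnecessary at 300 µm and risks losing axon segments.

- Fill with 0.2 to 0.5% biocytin for at least 20 minutes, or longer for extensive axons. Withdraw slowly so the membrane reseals, and leave the slice in ACSF for another 15 minutes or so. Note which face was up.
- Fix flat in 4% paraformaldehyde in 0.1 M phosphate buffer at 4 °C. Avoid glutaraldehyde, which adds autofluorescence.
- Wash three times for 15 minutes in PBS, then permeabilize for two hours in 0.5% Triton X-100. Add 5% normal serum if you will also use antibodies.
- Incubate in streptavidin conjugated to Alexa Fluor 488 or 568, at 2 to 4 µg/mL in PBS with 0.3% Triton, for 48 hours at 4 °C, rocking in the dark.
- Wash four times for 30 minutes, including DAPI in one wash to show the layers.
- Mount cell side up under a No. 1.5 coverslip with a 300 µm spacer and a non-hardening antifade medium, then seal. Hardening media shrink the slice in depth and distort the reconstruction.

Take a 10× or 20× overview, then tile at 40× with about 0.1 to 0.2 µm pixels, 0.5 µm steps and 10% overlap. A glycerol or silicone objective suits this depth, but check its working distance. Let the soma saturate so that thin axons show, and take a separate dimmer stack for the cell body.

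If processes fade with depth, clear the slice with an aqueous method such as CUBIC or ScaleS, allowing for any swelling. If they are faint everywhere, fill for longer. Axons ending in a bulb at the surface were cut during slicing, so patch cells at least 50 µm deep and adjust the cutting angle. For a permanent preparation, or axons too faint for fluorescence, use avidin-biotin peroxidase with DAB and trace in brightfield.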